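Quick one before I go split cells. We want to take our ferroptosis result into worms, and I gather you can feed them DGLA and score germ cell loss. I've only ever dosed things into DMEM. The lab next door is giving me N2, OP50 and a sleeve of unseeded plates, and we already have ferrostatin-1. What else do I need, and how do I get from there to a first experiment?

You'll need to pour your own plates, because DGLA goes into the molten agar. Use the gifted ones to grow up N2. Order DGLA sodium salt, Tergitol NP-40 and NGM ingredients, and borrow M9 buffer, a pick, a dissecting scope and 20°C incubator space. Ask your neighbours to show you bleaching, too.

Cool autoclaved NGM containing 0.1% Tergitol to 55°C, then stir in freshly dissolved aqueous DGLA to 0, 0.1 or 0.3 mM. Make each dose with and without ferrostatin-1, matching the DMSO. Use about 250 µM, since worms take up drugs far less readily than cells. Let the plates dry, seed with OP50 and leave two days for the bacteria to incorporate the lipid. Keep them dark and use them promptly, as DGLA oxidises.

Bleach gravid adults, hatch the eggs overnight in M9, and put about 50 larvae on each of three plates per condition. After three to four days at 20°C, when controls are full of eggs, count adults with empty uteruses as sterile. Confirm germ cell loss in a subset by methanol fixation and DAPI staining.

Expect sterility to rise with dose and fall with ferrostatin-1. If everything stays fertile, try fresh DGLA. If nearly everything is sterile despite the drug, lower the dose, as rescue is easiest to see at partial sterility.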